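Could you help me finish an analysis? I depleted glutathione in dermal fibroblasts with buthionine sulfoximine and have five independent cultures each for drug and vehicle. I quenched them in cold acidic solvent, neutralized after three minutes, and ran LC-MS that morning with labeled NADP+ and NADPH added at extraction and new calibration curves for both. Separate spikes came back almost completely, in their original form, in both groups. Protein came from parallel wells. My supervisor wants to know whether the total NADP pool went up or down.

You can answer that from this run. Glutathione depletion would worry me if the numbers came from a generic screen of stored extracts. It changes the chemistry in which these fragile cofactors sit, and unequal losses can make a fall look like a rise. I would then ask for new samples. You, however, preserved both forms at harvest, measured them promptly and demonstrated recovery with and without the drug. The plan is therefore ordinary analysis.

1. Convert each analyte-to-standard ratio to moles per well, using that analyte's curve and your dilution factors.
2. Add the two amounts for each culture and divide by its matching protein value.
3. Compare the log-transformed totals with Welch's t test, or a paired test if the cultures were set up in pairs. Back-transform the difference and its 95% confidence interval.
4. Graph every culture, with panels for NADP+, NADPH and their sum.

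Give your supervisor the fold change and interval. If the interval spans one, say that the direction is unresolved at this precision.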